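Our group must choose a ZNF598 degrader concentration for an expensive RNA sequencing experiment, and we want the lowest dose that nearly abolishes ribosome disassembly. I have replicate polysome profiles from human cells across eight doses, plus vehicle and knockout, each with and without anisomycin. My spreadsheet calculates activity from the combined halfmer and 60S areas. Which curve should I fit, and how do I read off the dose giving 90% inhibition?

Rebuild the response variable before fitting anything. Halfmers appear after anisomycin even when ZNF598 is deleted, so they put a floor under your activity values. The curve might never reach 90% inhibition, pushing you towards needlessly high doses. Rescaling halfmers to the knockout only magnifies noise when that contrast is tiny, so show them separately.

Removing ZNF598 blunts the conversion of polysomes into 60S and 80S, and all three should inform your curve. At every dose, obtain Δ for each as its fraction of total ribosomal absorbance with anisomycin minus its fraction without. Convert this to inhibition with 100 × (Δvehicle − Δdose)/(Δvehicle − Δknockout). Within each biological replicate, average the measures that separate vehicle from knockout well beyond noise.

Now fit a four-parameter logistic against log concentration, if the data are sigmoidal, and find where it crosses 90%. Treat that dose as provisional, since the score is unvalidated for degraders and need not track protein abundance linearly. Before sequencing, confirm depletion by immunoblot, inspect the unstressed profiles, and check that the dose leaves the knockout's response unchanged.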